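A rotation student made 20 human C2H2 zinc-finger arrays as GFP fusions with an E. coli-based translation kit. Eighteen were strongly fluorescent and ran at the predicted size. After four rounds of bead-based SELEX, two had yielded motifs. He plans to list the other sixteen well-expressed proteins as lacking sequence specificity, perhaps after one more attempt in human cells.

**1. Do his expression checks justify that label?**

No. Fluorescence and blots detect failed expression, but preparations that give no motif usually pass them too. Bacterial translation yields motifs for only about a tenth of such proteins, so his outcome is ordinary. Some may truly lack specificity, but he cannot yet say which.

**2. Where should he make the next batch?**

He should use wheat germ extract, where about half typically succeed. Human lysate, despite being native, works for nearer one in six and is best saved for rescue. He should move the inserts into an SP6 vector with N-terminal eGFP, run coupled transcription-translation, and capture 5 µL per selection per cycle on anti-GFP beads.

**3. How will he know whether the change helped?**

The expected gain is approximate, since tags, constructs and protocols can also contribute. He should run matched constructs from both systems in one batch, including his two binders, and count reproducible motifs. Each new motif needs confirmation by an independent assay or, failing that, a replicate.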